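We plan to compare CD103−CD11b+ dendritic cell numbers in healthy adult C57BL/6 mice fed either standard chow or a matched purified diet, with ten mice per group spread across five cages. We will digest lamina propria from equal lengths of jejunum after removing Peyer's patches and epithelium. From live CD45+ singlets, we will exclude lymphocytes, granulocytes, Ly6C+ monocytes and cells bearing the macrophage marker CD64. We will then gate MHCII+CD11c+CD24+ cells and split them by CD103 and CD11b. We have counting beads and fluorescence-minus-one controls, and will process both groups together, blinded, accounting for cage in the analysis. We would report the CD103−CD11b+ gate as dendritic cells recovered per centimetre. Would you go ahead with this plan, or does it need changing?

The main question is whether macrophages could fill the CD103−CD11b+ gate. Intestinal macrophages express MHCII and often CD11c, and can outnumber this subset tenfold or more, so a 5% leak could contribute a third of the events. That would be serious with a gate based on CD11c and MHCII alone. Here, however, a contaminant must be negative for both Ly6C and CD64 and also positive for CD24. From established knowledge of mouse intestine, CD64 and CD24 separate these lineages well, and the CD64-negative CD103−CD11b+ population contains genuine conventional dendritic cells. Inflammation could blur that boundary, but these animals are healthy. Eosinophils and B cells, which also carry CD24, are already excluded.

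Scarcity is the next possibility. If a segment yields roughly a million leukocytes, with dendritic cells at 1 to 3% and this subset at a tenth of those, there are 1,000 to 3,000 cells to count. Acquiring only half gives a sampling error under 5%, well below likely variation between mice. Cage replication will limit precision, and the analysis already accounts for it.

Diet could alter the denominator, since purified diets often change gut dimensions and microbial load. Shorter villi might mean fewer cells per centimetre without any change in density within the tissue. That would still be a real difference in the stated quantity. Bead counts also avoid the distortion that arises in percentages when another leukocyte population expands. Small lymphoid follicles will remain after Peyer's patches are removed, but they are a normal part of this preparation, and no claim about villus location is being made.

Digestion releases only some of the cells, and longer treatment trades release against death and antigen loss. Processing both groups together under blinding spreads that technical variation evenly. A diet effect on extractability remains conceivable, but nothing stated points to one, and the word "recovered" correctly limits the claim.

None of these objections justifies a change, and confidence in the design is reasonably high. The experiment should go ahead as written, with the gate reported as CD103−CD11b+ dendritic cells recovered per centimetre of jejunum.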